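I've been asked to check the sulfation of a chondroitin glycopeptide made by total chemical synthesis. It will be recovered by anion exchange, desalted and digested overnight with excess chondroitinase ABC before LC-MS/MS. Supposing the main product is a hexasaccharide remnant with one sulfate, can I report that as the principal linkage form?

A column fraction is going straight into a biological reaction, so I should ask what travels with it. Accompanying substances can spoil a readout, as when acidic culture fluid dims fluorescent sensor bacteria by some unknown mechanism.

With conditioned medium, anion exchange also collects nucleic acids, which inhibit chondroitinase and can leave mostly octasaccharides. The hexasaccharides then represent a minority, and nuclease pretreatment or a wider search is needed.

But that requires a source of DNA or RNA, and total chemical synthesis of a glycopeptide supplies neither. I'll digest as planned, without nuclease, verify the fragment spectrum as usual, and report the monosulfated form if that is what dominates.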